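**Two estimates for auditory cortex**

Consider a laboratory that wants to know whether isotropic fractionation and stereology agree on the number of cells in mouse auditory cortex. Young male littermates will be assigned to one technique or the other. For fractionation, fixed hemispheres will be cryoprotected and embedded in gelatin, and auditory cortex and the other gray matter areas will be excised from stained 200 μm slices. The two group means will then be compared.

A direct comparison can confuse an effect of tissue preparation with a difference between counting techniques. When mouse cortex is sliced and subdivided in this manner, its parts yield roughly two thirds to three quarters of the count from the undivided opposite cortex. Why this happens has not been established.

Each fractionation animal should therefore supply one cortex for counting whole, with its perimeter and white matter matched to the sliced side. Sum all the areas from the sliced side. In a few animals, count its white matter and scraps within the same perimeter, and add these too.

Totals that agreed from the outset need no correction. If the added tissue reconciles them, correct only for omitted gray matter, since full scaling would exaggerate the auditory count. If a consistent deficit remains, begin with this adjustment:

Adjusted auditory count = raw auditory count × (whole-cortex count / sum from matching sliced tissue)

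Calculate it within each animal before taking the mean. Present the stereological estimate beside the raw fractionation counts, any adjusted counts and the ratios used.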